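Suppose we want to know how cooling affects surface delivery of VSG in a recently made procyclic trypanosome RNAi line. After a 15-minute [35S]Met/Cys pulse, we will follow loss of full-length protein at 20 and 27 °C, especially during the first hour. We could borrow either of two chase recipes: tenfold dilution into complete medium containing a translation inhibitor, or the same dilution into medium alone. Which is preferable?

The second recipe disturbs the cells less, but expects a process to halt because its supply has been reduced. Where product accumulates, a modest remainder can become a substantial signal. Thus Pichia yeast strongly secreting a methanol-induced protein can darken a blot without methanol, probably because low output builds up and saturates the stain.

Here the accumulating product is radioactive VSG. Dilution leaves some of these lines incorporating label for as long as 30 minutes, perhaps from an internal aminoacyl-tRNA pool. The additions conceal early delivery. Should they differ between temperatures, we would mistake a labeling difference for a transport effect.

Choose the first recipe, using cycloheximide, unless a pilot shows dilution to be sufficient. At each temperature, compare no drug with 10–100 µg/mL final, measuring cellular plus released VSG at 0, 5, 10, 20 and 30 minutes. Select the lowest dose that prevents a rise, and compare later decay with and without it, since blocking translation might alter trafficking. For the experiment, add nine volumes of drug-containing medium at the chase temperature, mix, and chill the first sample at once.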